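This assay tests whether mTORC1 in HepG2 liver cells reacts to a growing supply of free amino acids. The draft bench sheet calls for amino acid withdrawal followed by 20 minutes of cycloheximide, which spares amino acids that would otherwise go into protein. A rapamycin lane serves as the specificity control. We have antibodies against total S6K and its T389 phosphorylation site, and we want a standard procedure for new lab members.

The draft changes two things together. While amino acids accumulate, the GATOR1 component NPRL2 decays without being replaced, which could itself release mTORC1. Rapamycin suppresses the signal under either explanation. Expect to lose over half in 20 minutes if the roughly 15-minute half-life of overexpressed, tagged NPRL2 holds here. Native turnover and the size of the bias remain uncertain.

1. Leave out cycloheximide so that cells can keep making NPRL2. Other translation inhibitors share the problem.
2. Remove amino acids for 50 minutes. Any serum must be dialyzed, since ordinary serum supplies them.
3. Supply warm, pH-neutral amino acids, glutamine included, at standard medium concentrations. Hold glucose and serum steady, because both affect mTORC1.
4. Harvest at 10 minutes and calculate phospho-T389/total S6K. Mock-treated starved wells provide the baseline.
5. When a project requires arrested translation, measure NPRL2, intracellular amino acids and phosphorylation after 0, 5, 10, 15 and 30 minutes of drug or vehicle. Verify the antibody on NPRL2-depleted cells, since detection is difficult.
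6. Label that result a response to translation inhibition unless amino acids and phosphorylation increase before NPRL2 drops. Even then, loss of REDD1 may contribute.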